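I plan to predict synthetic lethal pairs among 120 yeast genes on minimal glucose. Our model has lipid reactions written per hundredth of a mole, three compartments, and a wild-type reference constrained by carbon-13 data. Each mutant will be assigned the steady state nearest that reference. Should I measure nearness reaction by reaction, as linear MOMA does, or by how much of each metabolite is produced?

Most people would first question the reference, but your labelling data already provide the usual safeguard there. I would look harder at adding up numbers whose sizes depend on how somebody chose to write them. Any such sum contains weights that nobody intended, and an optimizer obeys them as faithfully as it obeys real constraints.

Your lipid reactions need a flux a hundred times larger to move the same material, so MOMA charges a hundred times more to alter them. It will tend to reroute elsewhere. Growth may come out too high or too low, and you could both invent lethal pairs and miss real ones.

Take your second option. Summed flux distances depend on arbitrary reaction scaling, whereas metabolite turnover multiplies each flux by its coefficient, so the scaling cancels. Split reversible reactions into nonnegative directions in both model and reference. Total the production of each intracellular metabolite, cofactors included, and minimize the summed absolute changes from wild type, at steady state, within your bounds and with deleted reactions closed. Read growth from the biomass flux. Before the full run, multiply the lipid coefficients by 100, divide their bounds and reference fluxes by 100, and confirm that growth and the optimal distance stay the same.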